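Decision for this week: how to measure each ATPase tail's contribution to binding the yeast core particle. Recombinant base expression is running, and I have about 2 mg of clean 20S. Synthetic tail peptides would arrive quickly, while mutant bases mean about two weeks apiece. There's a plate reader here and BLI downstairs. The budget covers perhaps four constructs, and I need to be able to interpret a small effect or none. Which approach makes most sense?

Go with mutant bases, because free peptides bind weakly and can enter the wrong pockets, making a negative uninterpretable. Assuming wild type is in hand, delete the last three residues of Rpt2, Rpt3, Rpt5 and Rpt6 individually, cloning in parallel. That leaves Rpt1 and Rpt4 untested. The first three should lose their whole HbYX motif because a one-residue deletion can leave a tail partly functional, particularly Rpt2's, making a negative ambiguous.

This week, establish BLI with lightly immobilized 20S and wild-type base at roughly 3 to 300 nM, with magnesium, ATP regeneration and reference sensors. Repeat on three days to learn your smallest detectable change. Your 2 mg is ample. Check each mutant by gel filtration and ATPase activity so that misassembly doesn't pass for weak binding.

If BLI is sticky, titrate base against 2 nM core with 100 µM Suc-LLVY-AMC and compare midpoints, since plateaus also reflect gating. Peptides are better for asking whether a tail alone opens the gate.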